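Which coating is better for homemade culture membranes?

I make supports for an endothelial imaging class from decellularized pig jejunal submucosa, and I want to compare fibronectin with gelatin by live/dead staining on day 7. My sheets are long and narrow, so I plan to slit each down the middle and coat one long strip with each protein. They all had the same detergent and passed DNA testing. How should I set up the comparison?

First separate each sheet's smooth and wrinkled regions by eye, then randomly give both coatings to pieces of each. Your slit could leave one coating entirely on smooth tissue, where endothelial viability can be tens of points higher despite equally good DNA results. You would credit the protein for that advantage.

Calculate fibronectin minus gelatin within each region for each pig, and report means with confidence intervals across pigs. Combine regions only if those differences agree. The evidence is slim and concerns detergents, so check smooth against wrinkled under each coating too.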